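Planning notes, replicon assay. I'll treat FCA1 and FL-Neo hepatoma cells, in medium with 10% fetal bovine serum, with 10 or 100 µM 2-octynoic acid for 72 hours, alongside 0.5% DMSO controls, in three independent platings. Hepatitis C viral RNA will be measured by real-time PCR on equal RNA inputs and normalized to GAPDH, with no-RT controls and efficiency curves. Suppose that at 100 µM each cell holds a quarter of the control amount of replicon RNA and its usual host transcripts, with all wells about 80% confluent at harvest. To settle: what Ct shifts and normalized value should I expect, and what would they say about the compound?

A quarter as much replicon RNA means two extra doublings, so at near 100% efficiency the viral Ct should rise by about 2 cycles at 100 µM while the GAPDH Ct stays put. That gives a ΔΔCt of +2 and a normalized value of 0.25, a 75% reduction. The value at 10 µM cannot be predicted from this.

Could the compound simply be killing cells or slowing their growth? Replicon levels do depend on host condition, but substantial death or arrest over 72 hours should leave treated wells visibly sparser. Here all wells reach about 80% confluence, so the controls have not hit a ceiling that would let treated cells catch up, and host transcripts are normal. Equal RNA input and GAPDH normalization also mean that a modest difference in cell number cannot itself produce a fourfold drop.

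The straightforward reading holds: at 100 µM, 2-octynoic acid selectively lowers replicon RNA about fourfold in these cells. Whether it acts on a viral or a host target remains a separate question.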